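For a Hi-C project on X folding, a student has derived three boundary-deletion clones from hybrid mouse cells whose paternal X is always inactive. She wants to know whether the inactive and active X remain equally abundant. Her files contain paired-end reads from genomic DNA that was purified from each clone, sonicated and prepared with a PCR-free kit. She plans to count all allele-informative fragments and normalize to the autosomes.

The right estimator follows from what creates a fragment. In Hi-C, fragments come from proximity ligation, and contacts within the inactive X can inflate its count by an amount that varies between clones. That is when copy number should come from interchromosomal pairs alone.

These fragments came from shearing purified DNA, so contact recovery plays no part. For either allele, the expected count is approximately:

Count = depth factor × copy number × informative sites × mapping efficiency.

Taking paternal over maternal counts, P/M, at the same sites cancels depth and site number. Balanced autosomes estimate the general mapping bias that remains, giving:

Xi/Xa = [P(X)/M(X)] / [ΣP(autosomes)/ΣM(autosomes)].

Her plan is therefore right. She should count every deduplicated, confidently mapped, informative fragment once, leave aneuploid autosomes out of the sums, and compare the result with the variation among normalized autosomes. Equal abundance predicts 1, and an extra inactive X throughout the clone predicts 2. Selecting interchromosomal pairs here would leave mostly chimeras and mapping errors. Distinguishing one of each X from two of each still takes a chromosome count.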